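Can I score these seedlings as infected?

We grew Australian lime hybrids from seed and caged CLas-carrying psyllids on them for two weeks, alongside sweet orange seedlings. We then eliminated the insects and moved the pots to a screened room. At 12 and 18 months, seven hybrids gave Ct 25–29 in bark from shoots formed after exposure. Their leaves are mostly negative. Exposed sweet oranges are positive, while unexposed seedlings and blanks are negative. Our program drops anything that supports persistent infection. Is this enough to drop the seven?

Yes, it is. Positive bark with negative leaves deserves suspicion when the shoot is attached to an infected rootstock or inoculum graft. That source can probably keep sending bacteria into the stem, where qPCR counts them alive or dead, so a resistant scion can look susceptible. Such plants have to be judged by leaves, regrowth after cutting back, and budwood transmission.

Your seedlings have their own roots, and their only source of bacteria was removed long ago. Continuing import cannot explain the signal, and residue from two weeks of feeding would not stay this strong in wood that grew afterward. The bacteria have multiplied in those plants.

Go ahead with ordinary scoring.

1. Confirm that each run is valid, with normal amplification curves, agreeing replicates, and a working plant internal control. Your blanks and unexposed seedlings already argue against contamination, and the sweet oranges show that the exposure worked.
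2. Apply your validated cutoffs. If you have none, begin with Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Values of 25–29 are comfortably positive.
3. Match the plant labels across both dates, then record the seven as persistently infected, noting the tissue and Ct. Record the leaf results too, but do not let them overrule the bark, since CLas is often patchy within a plant.
4. Drop the seven under your rule and dispose of them according to your containment procedures. Spending two more years on recipient grafts is unnecessary for this decision.
5. Keep sampling the remaining hybrids and retest any suspect readings. Psyllid inoculation misses some plants, so a negative seedling may have escaped infection and needs further evaluation before you call it resistant.

Apply each verdict to the individual seedling, because its hybrid siblings are genetically different and may respond differently.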